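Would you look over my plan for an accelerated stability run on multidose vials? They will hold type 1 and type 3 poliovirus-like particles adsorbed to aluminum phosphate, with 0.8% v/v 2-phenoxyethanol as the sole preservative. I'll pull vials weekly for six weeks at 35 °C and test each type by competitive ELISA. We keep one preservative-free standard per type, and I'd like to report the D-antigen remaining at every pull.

Run your existing standard for each type beside the vials, and use its curve shape for their fits. The preservative that upsets this approach is thimerosal. At 0.005%, it reduces the highest signal and changes the slope in these assays before any heating, which calls for a placebo check and, if it interferes, a trial of an identically formulated reference.

Your vials contain only 2-phenoxyethanol as preservative, and 0.8% sits within the 0.5–1% range that produces no comparable distortion. The aluminum phosphate is also fine in this respect, so your standards have a suitable shape.

At each pull, prepare parallel dilutions, incubate with antibody, spin down the adjuvant and read the supernatants on coated plates. Fit a four-parameter logistic curve to the standard against nominal concentration. Keep its two plateaus and slope for the vials, letting only the midpoint, EC50, move. Calculate D-antigen as a percentage of the standard using 100 × standard EC50/vial EC50, and include a week-zero vial to anchor the time course. Proceed with the standards you already have.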